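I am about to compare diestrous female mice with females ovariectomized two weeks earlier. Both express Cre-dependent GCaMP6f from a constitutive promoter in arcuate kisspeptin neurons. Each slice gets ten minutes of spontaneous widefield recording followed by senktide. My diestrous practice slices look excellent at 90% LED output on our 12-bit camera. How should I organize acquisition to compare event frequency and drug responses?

Pilot senktide in ovariectomized as well as diestrous slices before committing to that LED level. Expect the ovariectomized tissue to be several times brighter at rest and to respond more strongly, so 90% could clip its peaks. A constitutive promoter does not prevent this, since brightness can rise without evidently more indicator or more frequent events. The size of the gap is poorly established, so measure it on your rig.

Start each slice with a short recording at a common, nonsaturating setting to preserve the resting comparison. If no single power suits event recording, leave exposure and gain alone and dim the light for brighter slices until baseline histograms agree. Aim initially for a 90th percentile below about 1,230 counts, which is 30% of your range. Confirm that responding cells stay below 4,095, compare bleaching, and note the measured power.

Detect events in ΔF/F0 = (F − F0)/F0 against each cell's own noise. Treat amplitudes cautiously, as a larger resting value, F0, reduces the apparent size of the same rise.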